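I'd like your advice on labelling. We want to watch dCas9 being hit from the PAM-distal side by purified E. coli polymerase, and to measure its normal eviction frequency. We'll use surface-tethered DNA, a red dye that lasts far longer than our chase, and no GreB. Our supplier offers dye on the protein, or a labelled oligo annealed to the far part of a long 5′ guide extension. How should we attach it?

Bleaching could be mistaken for eviction, but your dye outlasts the chase, so I'd set that aside.

One option, though, adds a free length of strand to the very junction whose failure you are measuring. Slack at the start of a paired stretch probably helps an enzyme prise it open.

Polymerase removes your guide from the 5′ end, and the docking extension would leave a tail there, unattached to the target DNA. I'd suspect inflated eviction, which you would report as normal dCas9 behaviour. Whether the annealed oligo alters that is unknown.

An unpaired 5′ extension weakens the block against PAM-distal transcription, so put the dye on the protein and leave the guide unmodified. Don't substitute an extension that pairs with the displaced DNA strand, because that bridges the bubble and makes the block unusually strong. Check labelled against unlabelled dCas9 in a run-off assay with the same chase time. Both should let roughly 40% of colliding polymerases through.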